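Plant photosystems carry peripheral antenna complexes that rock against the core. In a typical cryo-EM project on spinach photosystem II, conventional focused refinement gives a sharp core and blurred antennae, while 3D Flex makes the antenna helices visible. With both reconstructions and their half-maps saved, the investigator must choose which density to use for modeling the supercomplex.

The customary test is a tightly masked Fourier shell correlation (FSC), but masking can conceal solvent noise overfitted by the shared deformation model. Compute unmasked half-map FSCs for both reconstructions, out to Nyquist. If only the flexible one shows a high-frequency plateau or rise, distrust its detail from there onward. Use it solely to place antennae resolved at clearly coarser resolution, after low-pass filtering to their local resolution. Then refine the entire supercomplex against the conventional focused map, holding the antennae with reference restraints.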